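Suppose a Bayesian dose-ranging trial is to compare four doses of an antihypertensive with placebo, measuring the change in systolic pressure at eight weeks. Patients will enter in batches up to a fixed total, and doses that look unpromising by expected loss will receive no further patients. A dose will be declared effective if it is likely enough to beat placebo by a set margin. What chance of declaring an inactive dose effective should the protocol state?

A figure calculated for five fixed groups would describe a trial that nobody intends to run.

Start from how the measurements accumulate. Early pressures determine which doses continue, and those choices determine each group's final size. The error probability is an average over all these paths, so keeping the total and final rule does not guarantee keeping the error. Indeed, expected-loss dropping increases it in a simulated three-arm design with binary outcomes. Whether five arms with a continuous outcome behave likewise has to be checked.

Averaging over paths means simulating them. First confirm that the single-stage version has type I error below 5% and power above 80%. Then generate at least 5,000 trials with every dose matching placebo, applying the dropping rule from the earliest planned look. Estimate familywise error as the number declaring any dose effective divided by the number simulated.

If that is below 5%, keep the schedule. Otherwise, move one batch at a time into the first stage, leaving the total alone, and repeat. Adopt the first passing schedule, confirm its power, and state its error from a fresh simulation.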